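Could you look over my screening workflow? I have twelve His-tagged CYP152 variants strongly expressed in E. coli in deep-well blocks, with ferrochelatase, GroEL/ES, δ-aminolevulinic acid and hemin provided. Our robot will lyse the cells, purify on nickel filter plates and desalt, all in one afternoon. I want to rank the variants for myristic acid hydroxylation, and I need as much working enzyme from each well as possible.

Split the run over two days so that you can load the lysates with heme. Your supplements help, but around half of each enzyme may still leave the cell empty. An afternoon purification would waste that material and could make a poorly loaded variant look like a poor catalyst.

1. Clear the lysates, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, and spin again.
2. Assay each supernatant for total protein. Calculate hemin in mg as 0.02 × protein concentration in mg/mL × volume in mL. A 0.5 mL well at 8 mg/mL gets 0.08 mg.
3. Add the hemin and leave the sealed block for 16 hours. Slow shaking under foil at 4 °C is sensible.
4. Pellet any precipitate, then let the robot purify and desalt, removing unbound hemin.

Plan on about 1.5-fold more holoenzyme, with a quarter of the sites remaining vacant. Rank by turnover per heme, using the pyridine hemochromagen assay. Because that assay also counts stray hemin, confirm that fatty acid shifts absorbance toward 390 nm. Your variants may respond differently, so include untreated wells.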